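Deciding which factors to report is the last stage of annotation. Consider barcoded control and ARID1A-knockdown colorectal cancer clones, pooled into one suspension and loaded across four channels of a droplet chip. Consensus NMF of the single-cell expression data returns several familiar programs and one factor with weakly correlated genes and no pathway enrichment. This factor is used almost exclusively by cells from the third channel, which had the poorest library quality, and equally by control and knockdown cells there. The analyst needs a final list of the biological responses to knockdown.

Cells can load on the same NMF factor without resembling one another. After a chromatin regulator is perturbed, for example, individual cells may derepress different genes, and the factorization may gather these into one incoherent factor. That possibility deserves testing when usage rises with the perturbation and characterizes particular clones, because discarding such a factor would understate biological heterogeneity.

In this example, usage follows the channel. All four channels received the same suspension, so a property of the clones would appear in all four. The factor is instead confined to the poorest library, where it affects controls and knockdowns alike. It is technical, and there is no reason to build a shuffled null or seek chromatin evidence for it.

Proceed with ordinary quality control. Inspect counts per cell, detected genes, mitochondrial fraction and ambient RNA in the third channel. Remove the failing cells, or the whole channel if necessary, and rerun the factorization. Record the exclusion, and compare usage of the remaining programs between control and knockdown clones.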